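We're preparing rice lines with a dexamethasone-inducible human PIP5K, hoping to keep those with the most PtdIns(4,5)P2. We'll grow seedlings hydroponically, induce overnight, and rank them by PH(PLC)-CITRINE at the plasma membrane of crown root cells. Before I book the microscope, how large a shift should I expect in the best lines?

Your ranking rests on something that happens after the product is made, and may not follow from it. Readouts of that sort underestimate activity wherever the later step stalls. A vaccine vector, for instance, can infect cultured cells without visibly harming them, so counting damaged wells understates its amount.

Here the later step is the sensor's attachment to newly made lipid. Should that stall, your best lines would rank alongside your worst.

You may see no shift at all. In Arabidopsis roots, PH(PLC) can stay cytosolic even though a human PIP5K has massively increased PtdIns(4,5)P2. The explanation is open, and I can't say that rice will do the same. To find out, measure lipids in every line before discarding any. Compare induced, mock and parental roots in triplicate, by ³²P labelling with thin-layer chromatography or by mass spectrometry. Select on reproducible increases in PtdInsP2 and its ratio to PtdInsP. Spend the microscope time on the PtdIns4P sensor PH(FAPP1), whose loss from the plasma membrane would support kinase activity without quantifying the product.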